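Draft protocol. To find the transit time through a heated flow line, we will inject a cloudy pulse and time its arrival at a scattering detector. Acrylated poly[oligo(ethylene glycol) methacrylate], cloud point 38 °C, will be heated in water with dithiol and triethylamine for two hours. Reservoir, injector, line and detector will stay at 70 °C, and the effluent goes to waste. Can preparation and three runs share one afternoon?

Comments. Visible particles are accepted here as a finished product, and an early sign can conceal a later failure. In flies, the cones that separate sperm can move normally yet leave the cells unwrapped. This aqueous recipe can likewise give unbonded aggregates that dissolve on cooling, which is why durable nanogels are made by dripping all the ingredients from THF.

That matters only if the answer relies on the bonds. Your particles stay far above their cloud point until discarded, and will scatter light and mark the flow whether crosslinked or not. One afternoon is reasonable.

1. Prepare the dispersion in water as drafted.
2. Bring the line to 70 °C meanwhile.
3. Inject three pulses, letting the baseline recover between them, and average the transit times.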